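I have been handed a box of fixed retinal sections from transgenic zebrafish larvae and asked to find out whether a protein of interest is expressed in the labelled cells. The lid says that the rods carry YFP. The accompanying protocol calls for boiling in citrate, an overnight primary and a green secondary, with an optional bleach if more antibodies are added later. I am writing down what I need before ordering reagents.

I should order a far-red secondary and leave green to the reporter. My instinct was that boiling would wreck any fluorescent protein, but that generalises from GFP. YFP can remain bright after hot citrate, and after lithium borohydride as well. If I followed the protocol as written, I could get convincing green rods even if the antibody bound nothing.

I can't be certain that this line behaves that way, since the evidence covers a few larval lines and other groups' findings vary. So I'll image an unstained slide, run the exact treatment, and image it again at my staining exposure. I need a non-transgenic sibling treated alongside it to define background. Only a fall to that level would free green. Otherwise the YFP serves as my rod marker in every round.

My no-primary slide has to come from this same transgenic line, or it could never expose lingering reporter. I'll believe rod expression when I see it in far-red, or in sibling tissue, and lose it on omitting the primary. Any earlier green images leave the rods undetermined.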